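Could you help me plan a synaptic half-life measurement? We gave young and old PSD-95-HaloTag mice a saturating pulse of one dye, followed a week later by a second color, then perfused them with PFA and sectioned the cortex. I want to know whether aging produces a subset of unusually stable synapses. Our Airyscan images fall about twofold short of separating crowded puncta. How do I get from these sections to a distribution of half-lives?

Expand the sections twofold in pure water, with no SDS, heat denaturation or protease. Softening can release labeled protein, so faint synapses could drop out of your distribution. Intact tissue in the following gel stops near twofold without PBS to restrain it.

Anchor for an hour in 0.033 mg/ml acryloyl-X in PBS. Shake for 30 minutes on ice in PBS with 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml each of APS and TEMED, and 20 µg/ml 4-hydroxy-TEMPO. Gel for an hour at 37°C, trim, and give three hour-long water washes.

Some labs get cracks in water with other formulations, so try one section first, checking damage, landmark spacing and summed, background-subtracted signal before and after.

Then image by Airyscan, register the channels, segment, subtract local background and convert both colors to concentrations against identically imaged standards. For each synapse, calculate f = pulse/(pulse + chase). Assuming steady abundance and first-order turnover, the half-life is 7 days × ln 2/ln(1/f). Compare the distributions using mice as replicates.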